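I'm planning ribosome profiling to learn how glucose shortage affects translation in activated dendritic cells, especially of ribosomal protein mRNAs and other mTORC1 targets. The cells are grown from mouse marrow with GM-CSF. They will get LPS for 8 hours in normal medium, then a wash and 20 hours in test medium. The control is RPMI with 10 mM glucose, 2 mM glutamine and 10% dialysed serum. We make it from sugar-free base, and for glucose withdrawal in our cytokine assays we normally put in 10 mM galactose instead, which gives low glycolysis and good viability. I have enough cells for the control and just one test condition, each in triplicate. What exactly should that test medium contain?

These cells will have had eight hours of LPS before the switch, so early activation is matched. Over the next twenty hours, GM-CSF-derived cells are likely to make nitric oxide, which impairs respiration and increases their reliance on glycolysis. After washing, dialysed serum supplies almost no sugar, so completely sugar-free medium risks yielding footprints from dying cells.

Galactose is attractive because viability is already known to be good. Once inside, though, it becomes galactose-1-phosphate, UDP-sugars and eventually glucose-6-phosphate. It can thereby support glycosylation and the pentose phosphate pathway, softening parts of the shortage, while accumulating intermediates could impose a stress of their own. Either could alter translation through mTORC1 or eIF2. With only one comparison, I could not separate losing glucose from gaining galactose, and good cytokine assays do not settle that.

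A reduced glucose concentration avoids this ambiguity, but the cells will steadily turn it into lactate. Assuming roughly 0.2 picomoles per cell per hour, a million cells per millilitre would exhaust 1 mM in five hours. At a fifth of that density, it should last about the whole incubation while falling well into the range where transport limits supply. Starting much higher risks leaving mTORC1 unaffected.

Stored glycogen should only cushion the early hours. Glutamine and the other amino acids must remain matched, because they regulate mTORC1 independently. The osmotic difference is about three percent, too small to warrant a replacement solute. At harvest, a rinse containing glucose could quickly restore initiation, so the cells should go straight into lysis.

I would use sugar-free RPMI with 1 mM glucose, 2 mM glutamine and 10% dialysed serum, without galactose, keeping other supplements identical and both arms near 200,000 cells per millilitre. Beforehand, I would check viability and S6 kinase phosphorylation at twenty hours in a few small wells. I am fairly sure that low glucose best matches the question, and moderately sure that 1 mM is the right starting level.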